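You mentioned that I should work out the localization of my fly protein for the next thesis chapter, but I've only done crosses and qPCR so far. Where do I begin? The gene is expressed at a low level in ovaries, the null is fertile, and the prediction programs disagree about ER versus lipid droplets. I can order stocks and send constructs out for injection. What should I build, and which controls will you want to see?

Build a CRISPR knock-in with mNeonGreen and a small epitope such as HA, so you can see native expression and amplify it by staining. Allow three to four months.

1. Check FlyBase for existing tagged stocks first.
2. Choose the terminus that avoids predicted signal peptides, ER retention motifs and membrane hairpins, and add a flexible linker.
3. Order N- and C-terminal UASz fusions at one attP site in parallel. They give brighter, earlier answers, although overexpression can mislead.
4. Practice dissections meanwhile, using females fed yeast paste for two days. Fix in 4% formaldehyde for 15 to 20 minutes and start with stage 9 to 10 egg chambers.
5. Compare against an ER marker and a far-red neutral lipid stain. Image live too, because detergent can disturb droplets. Look for rings around droplets, and remember that many proteins occupy both compartments.

I'll want untagged ovaries imaged identically, single-color controls, two independent sequenced lines, and a blot showing full-length fusion, after immunoprecipitation if necessary. Loss of signal after RNAi would confirm specificity.

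Fertility can't show that the tag is functional, since the null is fertile, so look for agreement between the two termini and test any subtler phenotype you find. Image the transgenes in the null as well, because untagged protein can compete for binding sites.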